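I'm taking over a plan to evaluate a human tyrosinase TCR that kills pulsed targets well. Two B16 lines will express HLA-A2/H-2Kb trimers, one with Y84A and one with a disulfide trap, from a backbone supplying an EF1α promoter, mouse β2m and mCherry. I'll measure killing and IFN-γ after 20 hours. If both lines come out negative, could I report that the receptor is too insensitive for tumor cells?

Two constructs agreeing would feel persuasive. But both assume that a format which serves single-species molecules will also serve a spliced human-mouse one. When tests share an unverified assumption, they can fail together, and the second adds little to the first.

These two share the chimeric chain and mouse β2m, and in that company either groove modification can yield zero response from a perfectly capable TCR. Perhaps mouse β2m destabilizes the human domains, or perhaps the substitutions upset presentation. Neither is established. A double negative could have me blaming the receptor for a defect in my targets, and mCherry wouldn't warn me.

So I'll order the design with the most evidence behind it: human β2m, Y84 retained and H74L added, plus an irrelevant-epitope twin. I don't know which change is necessary, and my epitope needs its own validation. I'll stain for surface human β2m, then run both lines beside pulsed cells carrying the untethered chain, including neat supernatant. If only the pulsed cells are recognized, I'll vary β2m and the groove independently before judging the receptor.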